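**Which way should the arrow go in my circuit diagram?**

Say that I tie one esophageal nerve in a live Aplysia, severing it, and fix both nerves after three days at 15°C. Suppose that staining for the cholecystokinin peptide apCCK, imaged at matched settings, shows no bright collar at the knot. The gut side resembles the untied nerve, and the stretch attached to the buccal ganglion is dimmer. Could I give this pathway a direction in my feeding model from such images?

Yes, the dim stretch would give you the direction. After three days under these conditions, apCCK staining falls in the segment separated from the gut cell bodies, while the gut side shows no detectable accumulation. Requiring a bright collar would make you discard an informative image.

Divide the mean pixel intensity on each side by that of the untied nerve. A reduced value toward the ganglion, with a value near one toward the gut, points to a peripheral origin for most stained axons, though some could be central. Draw your main arrow from gut to ganglion.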